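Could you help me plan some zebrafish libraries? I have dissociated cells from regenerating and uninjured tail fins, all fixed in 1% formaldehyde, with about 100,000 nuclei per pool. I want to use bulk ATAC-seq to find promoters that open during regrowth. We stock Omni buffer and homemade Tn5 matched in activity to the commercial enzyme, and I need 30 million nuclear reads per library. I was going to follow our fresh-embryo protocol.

Your reagents are suitable, but try tagmenting at 55 °C. The usual 37 °C gives better promoter contrast in unfixed nuclei, whereas crosslinked nuclei can gain around 50% from the hotter reaction. That expectation rests on limited human cell data, so divide one pool between both temperatures first.

For each tube, combine 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA with 10 µL 2× Omni buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL loaded Tn5. Incubate unshaken for 30 minutes. Add 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K. Shake at 1,000 rpm and 65 °C for 15 hours, then purify.

Compare peak aggregate coverage at transcription start sites relative to coverage 2 kb away. Also check mitochondrial share, which should rise, and the fraction of nuclear reads in pooled peaks, which may barely move. Enhancers may lose a little coverage. If promoters benefit, use 55 °C for all fins. With half your reads mitochondrial, order at least 60 million per library.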